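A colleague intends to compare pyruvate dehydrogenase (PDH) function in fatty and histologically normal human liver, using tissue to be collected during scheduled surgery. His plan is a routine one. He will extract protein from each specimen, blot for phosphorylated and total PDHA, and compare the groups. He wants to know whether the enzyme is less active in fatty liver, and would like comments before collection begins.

Most people would start with that blot, since PDHA phosphorylation inhibits the enzyme. However, oxidation of DLAT cysteines inhibits it independently. In peroxide-treated HEK293T cells, activity and phosphorylation can fall together, and in human liver, greater DLAT oxidation accompanies lower activity. The picture isn't uniform from lab to lab, so he should validate his readout on these specimens.

The essential revision is to assay activity in every piece he blots. He should prepare mitochondrial lysates, block lactate dehydrogenase with 0.2 mM GNE-140, and measure pyruvate-dependent NADH formation per unit of protein.

He should also reserve tissue for PEG exchange, a procedure of several hours that converts reversible cysteine oxidation into band shifts. DLAT oxidation has yet to prove a better tissue marker than phosphorylation, so it cannot replace the activity assay.

I recommend proceeding with those additions. If activity varies inversely with phosphorylation, he can use the blot for direction. If fatty liver has lower activity with equal or lower phosphorylation, he should report activity and examine DLAT oxidation.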